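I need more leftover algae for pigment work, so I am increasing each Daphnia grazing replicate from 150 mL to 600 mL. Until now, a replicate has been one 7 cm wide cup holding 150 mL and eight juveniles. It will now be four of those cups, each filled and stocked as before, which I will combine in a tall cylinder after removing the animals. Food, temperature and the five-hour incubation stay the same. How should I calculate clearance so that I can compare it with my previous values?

Your ordinary calculation will do. Scaling up causes trouble when it changes the depth-to-diameter ratio of the water in which the animals feed. Deepening tends to slow swimming and reduce clearance, while widening generally increases clearance, and controls cannot correct for either. Your animals will still feed in 150 mL in the same cups, and they never enter the cylinder, so that ratio is unchanged.

Run grazer-free cups alongside and pool them in the same way. Mix each pool well and count it promptly. Then calculate 600 × ln(Cc/Cg)/(32 × 5), where Cc and Cg are the final control and grazed cell densities. This reduces to 3.75 × ln(Cc/Cg) mL per animal per hour, exactly the expression for a single cup.

Treat each pool as one replicate, and aim for about six grazed pools and six control pools. Pooling will probably reduce the scatter, so use a comparison that allows unequal variances, such as Welch's test. You can compare the new mean with the old one without any adjustment for vessel shape.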